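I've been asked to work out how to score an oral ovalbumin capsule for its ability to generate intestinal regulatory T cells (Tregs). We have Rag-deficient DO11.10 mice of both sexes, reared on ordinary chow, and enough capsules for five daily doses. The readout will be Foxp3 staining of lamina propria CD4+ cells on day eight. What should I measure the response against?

I'm delivering a stimulus to a place already full of similar material. Wherever the surroundings can supply an equivalent, part of the response happens before the experiment starts. Brain slices pose this problem: cutting probably releases their own neuropeptide, which pulls receptors inside the cells and leaves an added drug less to do.

My equivalent would be food or microbial antigen that cross-reacts with the ovalbumin receptor. If I assume a zero baseline, I'll credit the capsule with existing cells. If I compare percentages against a high one, I may dismiss a useful capsule.

Ovalbumin-naive mice of this strain can indeed have a higher gut Foxp3+ percentage than wild type, probably for that reason, with essentially none in thymus and little in spleen. Not every lab agrees, so I need our own figures. Helios, Neuropilin-1 and demethylation won't reveal origin, since these cells can look thymic by all three.

I'll first measure untreated thymus, spleen and gut on both chow and purified casein diet, started before weaning. That diet should lower any background, though not to zero. Then I'll compare loaded and empty capsules on the same base diet, reporting absolute counts beside percentages.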